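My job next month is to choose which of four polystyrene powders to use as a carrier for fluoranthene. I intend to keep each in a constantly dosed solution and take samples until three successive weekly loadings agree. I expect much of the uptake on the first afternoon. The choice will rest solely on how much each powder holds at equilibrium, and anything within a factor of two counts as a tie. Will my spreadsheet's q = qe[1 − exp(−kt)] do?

What matters most is carrying every series through to those steady weekly readings, because the plateau is the quantity I am choosing on. Then I can fit the spreadsheet equation and read off qe.

The busy first afternoon did make me pause. When a quick rise precedes slower uptake, a single exponential tied to zero mixes the two into one k, which can sit well above the slow-phase value and put materials in the wrong order for speed. If I were picking the fastest powder, I would need to refit with a free intercept and no origin point, and again with an explicit early transient.

But speed plays no part in my choice. With a plateau in the data, the ordinary fit and the transient model give partition coefficients within roughly a tenth of each other, whatever produces the early rise. That is small beside the twofold margin I care about.

I will use the spreadsheet as it stands, divide each qe by the dissolved concentration, and take the powder with the highest value, settling ties on price.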